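An embryologist would naturally assume that a thoroughly abnormal embryo means a thorough knockdown. But I read that blocking β-catenin production in sea urchins shortly after fertilization deforms the embryo while leaving skeleton-forming genes on. They do need the protein, but the first brief burst supplies enough. Only an earlier block reveals their dependence.

My other reading concerns bacterial sensor kinases, enzymes that relay signals to genes. Badly weakened mutants can control a reporter as well as the normal enzyme does, so important residues get dismissed unless someone measures the purified protein's rate. In both cases, a remnant does the whole job and passes for the full supply.

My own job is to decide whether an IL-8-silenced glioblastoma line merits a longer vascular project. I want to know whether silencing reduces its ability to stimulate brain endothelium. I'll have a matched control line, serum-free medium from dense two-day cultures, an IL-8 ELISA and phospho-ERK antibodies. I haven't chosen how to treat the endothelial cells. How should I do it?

I too will be removing most of something and judging by a distant consequence. If that consequence needs very little input, it won't budge. The IL-8 that escapes silencing is my early burst or weakened enzyme, and ERK is my reporter, with other secreted factors helping it along. I could shelve a perfectly useful line.

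The remedies don't carry over exactly. Earlier silencing wouldn't remove those other factors, and my direct measurement, the ELISA, says nothing about the endothelial response.

So I'll titrate, since neat tumour medium can hide good silencing, probably by saturating the responders. After confirming depletion, I'll run control medium neat and at 1:5, 1:20, 1:50 and 1:100, going further if necessary, and lyse at five minutes. I want a strong signal just short of maximal, provisionally at 1:20. I'll fix that dilution for both lines before comparing independent harvests.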